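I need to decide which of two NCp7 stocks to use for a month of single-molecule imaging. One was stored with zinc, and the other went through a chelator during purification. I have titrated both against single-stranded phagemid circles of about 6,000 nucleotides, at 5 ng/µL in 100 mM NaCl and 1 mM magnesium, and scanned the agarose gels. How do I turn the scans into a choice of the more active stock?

Long single-stranded circles compacted by NCp7 travel faster than naked ones, because their smaller size outweighs the protein's mass and charge. Ranking by signal held near the well would reward aggregation and could pick the wrong stock. Mutant protein that cannot bind zinc aggregates DNA without accelerating it, so check your chelated stock for similar behaviour.

1. Reopen the uncropped scans and look below the free band. Record leading bands separately from smears and well signal.
2. Repeat at 1 ng/µL DNA, diluting the protein fivefold too. Your present concentration may make even good protein smear.
3. Keep your salt and magnesium, use circles with little linear contamination, and incubate at pH 7.4 for 30 minutes at 37 °C.
4. With about 3 µM nucleotides, sample closely around 300–375 nM protein and add points on either side. Expect smearing with excess protein.
5. Run both series on a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, staining afterwards.

Choose the stock that progressively accelerates the band before smearing begins, and confirm separate compact particles by atomic force microscopy before committing the month.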